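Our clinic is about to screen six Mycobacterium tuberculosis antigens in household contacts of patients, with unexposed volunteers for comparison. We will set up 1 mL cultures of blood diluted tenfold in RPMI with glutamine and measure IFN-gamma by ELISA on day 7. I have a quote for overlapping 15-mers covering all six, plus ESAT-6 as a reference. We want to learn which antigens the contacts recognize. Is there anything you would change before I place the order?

Change the order to recombinant proteins, including ESAT-6. Short peptides probably break down in whole blood before they can sustain a week-long response, so well recognized antigens may look negative even when the mitogen works.

1. Specify endotoxin below 20 EU/mg. At your working dose of 5 µg/mL, that keeps exposure below 0.1 EU/mL.
2. Test ESAT-6 first as both protein and peptides, overnight and at day 7, in known responders and unexposed volunteers. This check matters because the evidence is limited and varies between laboratories. A pool that works only overnight points to a format artifact, while protein responses in unexposed people suggest contamination or cross-reactivity.
3. Screen the six proteins alongside medium, mitogen, ESAT-6 protein and an irrelevant protein from the same production system.
4. Harvest after seven days at 37°C in 5% CO₂, subtract each person's background, and derive positivity thresholds from the unexposed group.

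If your budget covers only peptides, switch to overnight blood or ELISpot, recognizing that these mainly detect circulating effector cells.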